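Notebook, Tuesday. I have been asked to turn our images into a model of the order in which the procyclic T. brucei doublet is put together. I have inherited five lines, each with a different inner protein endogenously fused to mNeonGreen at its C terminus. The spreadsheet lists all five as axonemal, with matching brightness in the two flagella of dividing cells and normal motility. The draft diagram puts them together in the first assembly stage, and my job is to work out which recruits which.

Every arrow I draw depends on that first stage being real, and so far I know only that five fusions can enter growing axonemes. Standard C-terminal tagging swaps out the 3′ UTR, through which trypanosomes often regulate expression. A tag might also disrupt a contact that holds a protein back. A latecomer could thus lose its bias towards the old flagellum and still localise properly. Normal motility is no comfort, as most inner proteins can be deleted singly without slowing cells. More images would just measure the same fusions more precisely.

First, I will record which UTR each construct replaced and make the five N-terminal counterparts with their native 3′ UTRs. This matters most. I will stay with mNeonGreen, since a slowly maturing fluorophore could make both sets look late.

Second, I will pick cells with two kinetoplasts and one nucleus, taking the posterior flagellum as new.

Third, I will subtract background, calculate intensity per unit length, and divide new by old within each cell. Each construct gets its own plot against new flagellum length. Very faint signals will count as uninformative.

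Fourth, I will compare termini. A protein stays in stage one if both ratios sit near one. If only its N-terminal fusion prefers the old flagellum, it moves provisionally to a later stage.

Fifth, I will test disagreements in wild-type cells, by antibody or by electron microscopy if the structure is recognisable. N-terminal tagging usually replaces the 5′ UTR and can cause its own trouble. A C-terminal fusion keeping the native 3′ UTR would help distinguish regulation from tag interference. Any enrichment in new flagella needs checking too. A related species could add support, though it might really differ.

The evidence for this artefact is narrow and qualitative, so all five may hold up. Meanwhile, my legend will read: "These fusions enter growing axonemes, but later addition of the native proteins is not excluded."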